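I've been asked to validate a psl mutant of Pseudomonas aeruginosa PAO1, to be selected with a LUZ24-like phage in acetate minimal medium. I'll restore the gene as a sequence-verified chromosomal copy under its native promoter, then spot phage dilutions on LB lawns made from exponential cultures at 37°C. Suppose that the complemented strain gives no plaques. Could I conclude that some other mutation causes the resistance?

Plasmid loss is the first thing people suspect when complementation fails, but my copy will be in the chromosome. What bothers me is that the mutant will be picked in one environment and judged in another. Restoring a gene only restores sensitivity if cells display enough of its product, and a change of nutrients can take that away from even the wild type.

Psl is the receptor here, and exponential LB cells can carry about a tenth as much of it as cells in minimal medium. That is probably why these phages may rarely plaque on PAO1 in LB. A perfectly repaired strain could look resistant, and I'd discard the right gene and go hunting for a second mutation. So a blank lawn alone would tell me nothing.

The conditions that let the phage clear the parent need to be kept through validation as well as selection. Other labs' results on this are mixed, so I'll first check our parent for clearing in both media. Assuming that acetate works, I'll grow parent, mutant and complemented strain in MOPS with 20 mM acetate, calcium and iron, and make the lawns with it too. I'll also measure free phage after ten minutes at an MOI of 0.01. The parent should leave roughly a fifth unbound and the mutant nearly all, while complementation should bring back both binding and plaques. I'll only interpret a failed rescue if the parent plaques beside it.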